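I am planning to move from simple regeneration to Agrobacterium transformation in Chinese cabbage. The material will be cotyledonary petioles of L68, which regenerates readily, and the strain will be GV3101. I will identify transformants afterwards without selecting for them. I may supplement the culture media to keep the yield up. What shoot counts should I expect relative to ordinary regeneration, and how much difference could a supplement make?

I should expect inoculation and co-cultivation together to take away roughly one to two thirds of my shoots. The bacteria probably account for some of that, though the dip, darkness and change of medium may contribute.

What a supplement achieves can depend on when I supply it. With 50 µM tenoxicam in the co-cultivation or shoot induction medium, I should expect no improvement. With the same concentration in the germination medium, I should get about 40% more shoots. If inoculation took a notional hundred shoots down to fifty, this would bring me to about seventy. Testing only the later media would wrongly persuade me that the compound was useless.

So I will proceed as follows.

1. I will germinate seed for 4–5 days on either 50 µM tenoxicam or solvent alone, and keep both out of subsequent media.
2. I will split each group's petioles between inoculation and mock inoculation, with identical co-cultivation.
3. For the transformation I will use 4 mg/L 6-BA and 0.5 mg/L NAA during both co-cultivation and shoot induction, matching those media in the mocks. Inoculated L68 makes about a quarter more shoots at that NAA level than at 0.2 mg/L, an advantage lost at 0.6 mg/L. I won't assume it adds to the tenoxicam gain. Routine regeneration stays at 0.2 mg/L, since 0.5 mg/L nearly halves the uninoculated yield.
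4. After 25–30 days of induction, I will count total and transgenic shoots and note the explant behind each.
5. I will compare the gains. One confined to inoculated explants would point to protection from infection, while a similar gain in the mocks would point to a general effect on regeneration.

I expect only about one shoot in fifty to be transgenic, and a bigger total need not give me more separate lines. Tenoxicam stays in my protocol if it produces more independent transgenic shoots than solvent.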